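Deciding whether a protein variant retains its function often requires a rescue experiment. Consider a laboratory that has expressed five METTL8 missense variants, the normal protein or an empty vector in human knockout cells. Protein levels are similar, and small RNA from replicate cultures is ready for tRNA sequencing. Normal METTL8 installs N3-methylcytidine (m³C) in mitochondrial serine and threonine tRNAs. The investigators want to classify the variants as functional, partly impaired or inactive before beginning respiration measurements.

Partial rescue can be recognized only if normal and empty-vector cells give well-separated signals. That separation depends on a reverse transcriptase that records m³C as a mismatch and keeps going.

The enzyme to start with is ProtoScript II. Intuition argues against an M-MuLV derivative and favors the less faithful HIV-1 RT or its m¹A-adapted descendant, RT-1306. However, each modified base presents its own obstacle. At m³C, ProtoScript II generally halts less than HIV-1 RT and yields slightly more substitutions than either. Support for this order is narrow, covering a single sequence context, and more available magnesium might improve the HIV enzymes.

First, mix synthetic m³C RNA into each sample and ligate the 3′ adapter. Where material allows, incubate two-thirds with AlkB D135S for two hours at 25 °C, reserving the rest for untreated replicates. Reverse transcribe in the manufacturer's buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C. Continue for 16 hours at 35 °C, an extension whose own contribution is uncertain. Join the second adapter to the cDNA to capture incomplete copies.

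Next, sort spike-in reads into those ending before the site, those ending just after copying it, and those passing through. Mutated read-through reads divided by all reads reaching the site, including stops, provide a local test of any enzyme or buffer. Some spike-in signal may survive AlkB because deprotection can produce m³U.

For every cytidine, divide non-C calls, chiefly T, by coverage. Compute AlkB sensitivity as 1 − (treated rate / untreated rate). Define sites in the normal rescue using at least 20 reads, 20% mutation and 50% sensitivity, refining these against background and replicate agreement. Novel sites need separate confirmation.

Finally, compare those same positions across variants, especially position 32. Normally modified mitochondrial threonine tRNA can show mismatches in roughly three-quarters of reads, and almost none after AlkB. Rates near the normal rescue suggest function, rates near empty vector suggest inactivity, and reproducible intermediate rates suggest impairment. Converting them to percentages of methylated molecules requires calibration.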